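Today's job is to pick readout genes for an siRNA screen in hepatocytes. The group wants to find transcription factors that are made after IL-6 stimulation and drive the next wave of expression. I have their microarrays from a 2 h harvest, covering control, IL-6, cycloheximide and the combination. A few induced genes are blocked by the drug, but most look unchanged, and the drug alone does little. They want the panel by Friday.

Most people would keep the blocked genes and discard the rest as immediate early. That could cost me useful readouts. A gene that relies partly on a newly made factor can fall well behind at 1 h and catch up by 2 h, presumably as stress signaling and missing repressors keep RNA accumulating. The flat drug-only arrays can't rule that out.

Before discarding anything, I need an IL-6 time course, followed by all four treatments at each candidate's first rise and again later. Where induction is significant, I'll unlog the intensities and compute 1 − (combination − control)/(IL-6 − control). I'll also subtract the drug-only value in the numerator in place of control, and flag genes that switch class.

Genes inhibited by 20–80% early will join the strongly blocked ones as probable second phase readouts. Only those staying under 20% from onset will come off the panel.

These cutoffs are rough, and the evidence comes from another cell type and stimulus, so I'll look for recovery in our own plots. Friday's panel will have to be provisional.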